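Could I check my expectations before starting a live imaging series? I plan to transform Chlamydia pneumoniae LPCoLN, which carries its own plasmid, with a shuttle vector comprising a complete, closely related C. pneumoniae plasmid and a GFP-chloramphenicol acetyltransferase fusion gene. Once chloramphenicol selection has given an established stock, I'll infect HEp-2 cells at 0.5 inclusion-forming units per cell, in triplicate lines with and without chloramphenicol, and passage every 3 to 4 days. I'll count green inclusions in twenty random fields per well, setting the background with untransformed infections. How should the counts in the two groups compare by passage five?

The chlamydial plasmid is kept at several copies per chromosome and carries its own replication and partitioning functions. Your shuttle vector contains a complete, closely related version, so it should be maintained by the same machinery. That also makes it incompatible with the resident LPCoLN plasmid. The two compete as one pool, and because chloramphenicol favors bacteria carrying the vector, the native plasmid is normally displaced over the passages needed to establish a stock.

Could the vector then be lost once you withdraw the drug, leaving more and more dark inclusions? Five passages is roughly forty to fifty bacterial generations, so this would require fairly frequent missegregation or a sizeable growth advantage for bacteria without it. A remaining native plasmid could provide a route to loss, but there should be little or none in an established stock. The vector is then effectively the organism's own plasmid, and chlamydiae keep their plasmids very faithfully without any selection. Even a loss rate of one in a thousand per generation would leave only about 5% without it, which is within the scatter of field counts. The fusion protein may impose a small cost, but I wouldn't expect it to change that picture over two to three weeks.

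So I'd expect similar green inclusion counts with and without chloramphenicol at passage five, with nearly all inclusions fluorescent in both groups and clearly above the untransformed background. Absolute counts may rise or fall between passages with harvest yield and infection efficiency, so use the same split ratio and count at the same time after infection in both groups. The drug-free lines could even grow slightly better, since chloramphenicol can mildly stress the host cells. You should be able to run the imaging series without the antibiotic.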